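Can an enzyme work without its fuel? A truncated helicase may seem to, unwinding DNA with no ATP added. It probably retains nucleotide from the cells that made it, which can be checked by dialysing for longer and retesting. In general, omitting something from the final mixture does not undo an earlier supply.

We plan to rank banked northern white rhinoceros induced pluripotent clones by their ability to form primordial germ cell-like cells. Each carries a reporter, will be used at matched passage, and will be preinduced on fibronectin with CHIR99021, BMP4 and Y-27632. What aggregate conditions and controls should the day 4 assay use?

These cells, like the enzyme, reach the assay previously exposed, and so may perform unprompted. Preinduction probably serves as their earlier supply. Scoring clones by their gain over BMP4-free wells could therefore put excellent ones last. No equivalent of dialysis is wanted, because the first exposure is part of the recipe.

Limited evidence also shows that, after BMP4 and a WNT agonist, further BMP4 suppresses induction in some lines. Zero may be a clone's best dose, and must never be its negative control.

1. Aggregate every clone at 0, 10, 50 and 200 ng/ml BMP4, with equal replication.
2. Gate on undifferentiated and reporter-free cells.
3. Record the percentage and number of positive cells, and confirm germ cell markers.
4. Rank each clone at its own best dose, including zero.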